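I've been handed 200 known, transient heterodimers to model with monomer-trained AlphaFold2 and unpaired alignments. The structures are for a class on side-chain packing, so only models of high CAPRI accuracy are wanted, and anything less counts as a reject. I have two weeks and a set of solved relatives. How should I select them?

My instinct is to use confidence, which means trusting a predictor's view of itself. That can go wrong when fair answers must be distinguished from bad ones. In docking, interface pLDDT can blur medium-accuracy and incorrect poses, while energy after constrained relaxation can separate them better, probably because incorrect poses have little contact.

But I'm discarding both of those classes. For recognising high-accuracy models, interface pLDDT does nearly as well as energy, so I can skip Rosetta.

I'll average pLDDT over residues within 4 Å of the other chain, assign zero where there are no contacts, and sort from the top. Labs' experiences with these scores are mixed, so I'll check the ranking on the solved relatives when setting my cutoff, and take the models above it.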